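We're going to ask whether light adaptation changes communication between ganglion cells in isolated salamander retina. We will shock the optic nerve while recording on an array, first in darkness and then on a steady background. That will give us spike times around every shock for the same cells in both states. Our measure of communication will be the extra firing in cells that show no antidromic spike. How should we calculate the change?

The usual approach sums the extra spikes and calls them input from neighbors, but a missing antidromic spike does not establish a network origin. Nor does a bath shock that evokes nothing.

Consider how the data arise. A shock can produce an antidromic spike at about 5 ms, excitation for tens of milliseconds, and suppression for hundreds. In bin i, the extra spikes per shock are

N(i) = [rate(i) − baseline rate] × bin width.

Summing across bins lets the two later phases cancel, and they need not share a mechanism. In darkness, suppression requires gap junctions and inhibition, whereas excitation usually survives blockers of either. It might partly reflect altered intrinsic excitability, though that is unproven. The quantity you need is therefore

D = N(before blocker) − N(during blocker),

calculated separately for each phase and lighting state.

1. Deliver 100–200 shocks per condition, 1–1.5 seconds apart. Keep cells firing spontaneously above 1 Hz, so that a fall is detectable.
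2. Set bin edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Set aside a first-bin rise as antidromic.
3. Test each bin against the preceding 320 ms baseline, using 10,000 bootstrap resamples and a Bonferroni-corrected level of 0.05. Sum N separately over the excited and suppressed bins.
4. Repeat on the same cells in 100 µM meclofenamic acid, a gap-junction blocker, and calculate D over those bins.
5. If only suppression vanishes, coupling alone is unlikely to explain excitation. Confirm uncoupling and try glutamate blockers before calling it intrinsic. If both vanish while antidromic spikes and baseline firing persist, consider coupling for both. If suppression stays, verify the block independently.
6. Separately, use 100 µM picrotoxin plus 1 µM strychnine to find what requires inhibition.

Run the drug comparisons on the background as well as in darkness, then report how each phase's D changes with adaptation.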